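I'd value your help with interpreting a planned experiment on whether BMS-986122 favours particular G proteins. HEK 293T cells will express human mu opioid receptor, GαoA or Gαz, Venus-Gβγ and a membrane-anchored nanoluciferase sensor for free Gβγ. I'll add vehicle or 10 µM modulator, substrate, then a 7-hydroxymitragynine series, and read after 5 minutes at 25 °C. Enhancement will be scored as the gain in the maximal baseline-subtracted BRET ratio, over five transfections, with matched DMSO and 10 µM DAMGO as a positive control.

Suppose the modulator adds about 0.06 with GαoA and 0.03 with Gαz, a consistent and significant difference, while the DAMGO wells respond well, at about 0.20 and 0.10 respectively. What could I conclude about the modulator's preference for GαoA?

Raw BRET differences work well for comparing treatments with one G protein, where the conversion from activation to signal stays fixed. Comparing subtypes assumes that they share that conversion. GαoA and Gαz need not, since expression, basal free Gβγ, subunit dissociation and nucleotide cycling all affect the available window. Baseline subtraction removes an offset but leaves this difference in scale.

The DAMGO wells show how large it is: the GαoA window is twice the Gαz window. The modulator's gains are therefore 0.06/0.20 and 0.03/0.10, both 30% of the reference response. Scale alone accounts for the entire twofold difference, and statistical significance only shows that it is reproducible.

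Gαz also cycles slowly, so a five-minute reading may fall short of its plateau, or its response may approach a ceiling. Either could conceal a modest preference, but neither supplies evidence for one.

The modulator enhances 7-hydroxymitragynine signalling through both proteins, with no demonstrated preference for GαoA. Gains should be reported relative to DAMGO for each subtype within each transfection. A claim of preference would need a difference that survives this normalisation, ideally in both maximal response and potency, with time courses confirming a plateau.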